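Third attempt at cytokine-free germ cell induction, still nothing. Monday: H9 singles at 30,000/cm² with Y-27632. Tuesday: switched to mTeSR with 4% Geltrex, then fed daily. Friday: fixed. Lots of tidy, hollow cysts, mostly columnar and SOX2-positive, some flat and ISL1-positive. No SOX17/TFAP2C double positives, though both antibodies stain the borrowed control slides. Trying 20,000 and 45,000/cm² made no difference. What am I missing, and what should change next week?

My best bet is that the overlay is going on too late. Added the day after seeding, it gives the columnar or flat amniotic cysts you describe, and changing density won't rescue that. An early overlay gives irregular, mixed cysts, where ISL1-positive, amnion-like cells induce germ cells in their neighbours.

Next week, coat with 1% Geltrex for at least an hour at 37°C and plate at 30,000/cm² with 10 µM Y-27632. About 2 hours later, still on Monday, change to mTeSR with 4% Geltrex, keeping the Y-27632 so the freshly dissociated cells survive. Remove the inhibitor 24 hours after seeding and renew the overlay daily, feeding gently down the wall.

If that fails, consider these in order:

- The matrix may be weak or partly gelled before use. Thaw a fresh aliquot on ice, mix it into cold medium and try a second lot.
- Germ cells may still be sparse on Friday. Expect only a few percent at first, and fix a duplicate plate two days later.
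- Your H9 stock may respond poorly. Start from undifferentiated cultures at 60 to 70% confluence and include another line if available.

To check the timing in one run, compare overlays at 2, 12 and 24 hours, plus wells with BMP4 added from Tuesday as a positive control, at around 50 ng/mL. Fix on Friday and Sunday, then stain for ISL1 and, in sister wells, SOX17, TFAP2C and NANOG. Take z-stacks, since small clusters are easily missed in one plane.

If only the BMP4 wells work, the cells are competent but their own signal is too weak, so concentrate on the matrix. If those fail too, change the stock or line. You should get an early hint by Thursday, with more irregular cysts in promising wells.

If you mainly need the cells and can give up being cytokine-free, a 2% matrix overlay with 10 ng/mL BMP4 on ordinary coated plates is a good fallback.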